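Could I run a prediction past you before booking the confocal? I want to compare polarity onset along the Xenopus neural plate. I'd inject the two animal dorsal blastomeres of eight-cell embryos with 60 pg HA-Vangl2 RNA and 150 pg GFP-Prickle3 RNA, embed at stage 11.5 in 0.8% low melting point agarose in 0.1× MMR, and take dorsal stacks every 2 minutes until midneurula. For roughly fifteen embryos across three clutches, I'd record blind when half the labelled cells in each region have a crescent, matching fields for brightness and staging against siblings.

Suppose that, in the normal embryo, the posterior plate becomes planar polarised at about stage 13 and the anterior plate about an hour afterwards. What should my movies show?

Let's ride along with a cell descended from one of those dorsal animal blastomeres. It translates the RNAs for hours, so by stage 11.5 it already has fluorescent Prickle3 and its Vangl2 partner. We aren't waiting for the reporter to appear, only for something to tell it which way to face.

Could the extra protein change when it responds? Heavy overexpression can produce aggregates or disrupt polarity, and a crescent may become visible somewhat after native asymmetry begins. But these are modest doses of partners that sort using the cell's own machinery. A delay shared by both regions preserves the order. To erase the gap, the reporter would need to lag about an hour more posteriorly than anteriorly. With the same RNAs and brightness-matched fields, we have little reason to expect that.

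Next our cell goes into agarose. Provided that has cooled, it meets a soft, watery support in ordinary dilute saline, and the embryo can keep gastrulating. A laser sweep comes every two minutes, which should be tolerable at low power. Warming or mild stress would shift both regions' clocks together, and staging against siblings would reveal any substantial drift. Meanwhile the cell moves towards the midline as the plate lengthens, so we should follow regions by anatomy as they shift through the field.

Our movies should begin with GFP-Prickle3 showing no consistent bias. Crescents should then emerge on anterior cell edges, clearest where labelled cells border unlabelled ones, first in the posterior plate at around stage 13 or slightly later. The anterior plate should reach the halfway criterion roughly an hour afterwards, about 30 frames later and around stage 14, depending on temperature. By midneurula both regions should be polarised. We can book the confocal expecting that sequence, trusting the order more than the exact onset time.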